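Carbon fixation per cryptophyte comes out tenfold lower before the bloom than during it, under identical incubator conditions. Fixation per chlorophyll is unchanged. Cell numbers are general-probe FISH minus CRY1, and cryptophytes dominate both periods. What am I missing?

You are probably counting heterotrophic cryptophytes as photosynthetic. CRY1 is only one lineage without chloroplasts, and other colourless cryptophytes also bind the general probe, so they survive your subtraction. If they made up about 90% of the remainder before the bloom and little during it, that would give your tenfold difference while leaving fixation per chlorophyll unchanged.

The next candidate is cell size. Bloom cells a little over twice as long and wide have ten times the volume, and could carry correspondingly more chlorophyll. Pigment acclimation may contribute, but is unlikely to explain the whole gap.

To separate these, examine 100 to 200 probe-positive cells from each period, scoring chloroplast presence and dimensions. FISH processing, particularly ethanol, can strip chlorophyll, so check that bloom cells still fluoresce, and compare with DAPI-only preparations if you have them. Many small, colourless cells before the bloom would mean recalculating with only plastid-bearing cells. If they are pigmented but smaller, express fixation per biovolume.

If the pigment has faded, count and size recognisable pigmented cryptophytes in any Lugol's samples, or report fixation per chlorophyll. Next time, count fresh samples by epifluorescence or flow cytometry, using red chlorophyll and orange phycoerythrin fluorescence. Also check that cryptophytes dominate the pigmented biomass before assigning bulk fixation to them.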